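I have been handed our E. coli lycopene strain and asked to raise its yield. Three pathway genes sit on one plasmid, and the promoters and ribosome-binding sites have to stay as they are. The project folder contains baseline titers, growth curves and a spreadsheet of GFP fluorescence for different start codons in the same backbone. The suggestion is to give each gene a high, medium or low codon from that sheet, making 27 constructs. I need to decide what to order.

Numbers like these come from swapping the start of one coding sequence, so each reflects that gene's mRNA folding and neighboring starts as well as the codon. My genes share only the upstream DNA. Their values could differ severalfold and fall in another order, even for the familiar starts. My "medium" might be nearly full strength, and I might discard something useful because it was dark in GFP.

I will therefore let each gene try every codon. After checking its opening codons for in-frame starts that could bypass my edit, I will order primers with N at all three start positions, join the genes by Golden Gate and sequence the pool to confirm an even base mix.

That makes 262,144 combinations, many probably inactive, but I only need a good one. If I guess that 0.1% are acceptable, 3,000 colonies give me 1 − 0.999^3000, or about 95%. I can pick red colonies by eye, then compare lycopene, phytoene and biomass with the parent. I will sequence, rebuild and retest the best, however odd their codons look.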